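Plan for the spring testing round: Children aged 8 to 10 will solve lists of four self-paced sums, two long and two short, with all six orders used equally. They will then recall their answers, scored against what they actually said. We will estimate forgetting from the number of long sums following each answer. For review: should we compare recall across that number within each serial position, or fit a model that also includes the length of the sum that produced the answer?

Take the second option. Children this age remember answers to long sums less well, even though a sum adds nothing to its own answer's wait. Using all six orders doesn't remove that cost.

Look at position two. An answer with no long sums after it must come from a long sum, while an answer with two after it must come from a short one. The easier answers get the longest delay, so if the effects add, your first option can understate forgetting.

Give each answer a row and fit a logistic model, allowing for differences between children:

recalled ~ position + own length + number of later long sums

Refit without own length. If the forgetting estimate shrinks, that suggests masking.

Also report the cost separately, by comparing long-sum and short-sum answers at position four. Later sums cannot explain a deficit there, although the preceding sums differ too. Finding none would not clear positions one to three, so keep own length in the model and report the adjusted forgetting estimate as your main result.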